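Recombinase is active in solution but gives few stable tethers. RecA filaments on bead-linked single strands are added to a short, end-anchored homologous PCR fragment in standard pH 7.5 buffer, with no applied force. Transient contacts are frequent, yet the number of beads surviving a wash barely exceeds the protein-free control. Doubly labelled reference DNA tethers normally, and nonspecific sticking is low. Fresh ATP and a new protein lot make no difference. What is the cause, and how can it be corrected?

Most likely it is the blunt target, since short, fully duplex DNA exchanges poorly in force-free tethering at pH 7.5. Anneal a shorter outgoing strand to the anchored one, leaving 35 to 40 nucleotides complementary to the invader exposed at each end, which probably eases invasion. Gel-purify the hybrid and repeat the protein-free control, since bare strands capture beads. To study initiation within intact duplex, keep blunt ends, use pH 6.5 to favour RecA nucleation, and expect lower yields.

1. Before rebuilding, check which strand is anchored. If it matches the invading strand, complete exchange carries the bead away with the complement. Move the label to the other PCR primer.
2. If tails don't help, substitute 1 mM ATPγS during loading, pairing and washing. Recovery points to RecA dissociating prematurely. For hydrolysis-driven exchange, use dATP or ATP with regeneration.
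3. If yields stay low, suspect incomplete filaments. Load RecA at 1 to 2 mM magnesium to limit secondary structure, then raise it to 10 mM for pairing.

Include a heterologous control, since ATPγS also stabilizes nonspecific contacts. Failing that, form joints in solution and capture them afterwards.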